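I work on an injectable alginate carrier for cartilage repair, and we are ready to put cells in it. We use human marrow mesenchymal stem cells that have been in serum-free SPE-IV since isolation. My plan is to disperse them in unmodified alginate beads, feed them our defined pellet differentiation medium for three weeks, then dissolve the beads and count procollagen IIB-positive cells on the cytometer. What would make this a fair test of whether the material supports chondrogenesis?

Test the medium along with the material, or you could reject a good carrier for the wrong reason. In agarose, cells grown like yours can die in a medium that differentiates their pellets well. Keeping 5% SPE-IV in that medium protects them without preventing chondrogenesis. Unmodified alginate also offers little anchorage, but the cause of death is unproven and the remedy has not been validated in alginate.

Split one batch of beads between your present medium and the same formula containing 5% SPE-IV. Maintain that difference at every feed, changing daily for three days and then every two to four days.

At about day 10, compare live/dead staining in undissolved beads. Pellets or chondrocytes cannot replace this comparison, since both can flourish where dispersed marrow cells fail.

At three weeks, release the cells, add a fixable viability dye before fixation and permeabilization, and score procollagen IIB among live cells only. Keep the supplement if it improves survival and conversion holds up, and judge your carrier under that condition.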